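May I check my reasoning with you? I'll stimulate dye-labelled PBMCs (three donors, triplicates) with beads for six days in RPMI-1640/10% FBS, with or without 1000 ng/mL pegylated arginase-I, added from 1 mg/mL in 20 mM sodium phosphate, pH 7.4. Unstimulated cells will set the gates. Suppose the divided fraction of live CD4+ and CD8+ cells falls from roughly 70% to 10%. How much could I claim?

Dye dilution was developed for lymphocytes that begin as a uniformly labelled resting population, retain the label and halve it at each division. Bead-stimulated PBMCs have these properties, assuming the beads are anti-CD3/CD28. Arginase acts on a free amino acid in the medium and should not disturb the label. Unlike a metabolic readout, dye dilution also does not mistake lower metabolism for fewer divisions.

The method does rely on the live cells being reasonably representative. Selective death of dividing cells could lower the divided fraction without true arrest, but it would have to be extensive to turn 70% into 10%. Arginine-starved T cells typically arrest in G0/G1 and remain largely viable, so death is more likely a minor contributor. Viability and absolute counts from the same wells would show its extent.

The treated wells also receive buffer that the controls lack. However, the 1:1000 dilution adds only 20 µM phosphate to a medium already containing roughly 5 to 6 mM, which cannot plausibly explain the effect. Nor is the roughly 1 mM arginine in RPMI a serious obstacle, since active enzyme at 1 µg/mL should consume most of it within hours, as a rough estimate, well before the first divisions.

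The supported claim is that pegylated arginase-I at 1000 ng/mL strongly suppresses bead-induced proliferation of both CD4+ and CD8+ T cells in PBMC cultures from these three donors. The percentages describe live cells at day six, rather than the share of starting cells that responded, because dividing cells multiply their representation. Arginine depletion is by far the likeliest mechanism, and measuring medium arginine alongside an inactive-enzyme or arginase-inhibitor control would establish it. Simple arginine add-back may fail because the enzyme will consume that too. Reversibility, a direct effect independent of other PBMCs, and suppression in vivo would each need separate evidence.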